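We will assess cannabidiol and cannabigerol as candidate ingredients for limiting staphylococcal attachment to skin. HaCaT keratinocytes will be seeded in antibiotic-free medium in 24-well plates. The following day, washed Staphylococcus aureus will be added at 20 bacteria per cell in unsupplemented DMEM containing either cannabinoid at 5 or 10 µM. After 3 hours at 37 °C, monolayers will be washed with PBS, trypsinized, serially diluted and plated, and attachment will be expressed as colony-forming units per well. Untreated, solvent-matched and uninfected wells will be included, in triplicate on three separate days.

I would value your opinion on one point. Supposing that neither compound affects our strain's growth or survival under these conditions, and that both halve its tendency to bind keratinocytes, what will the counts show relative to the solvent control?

Your counts will reflect how many bacteria associate with each keratinocyte and how many keratinocytes survive the washes. Since you stipulate unchanged bacterial growth and survival, multiplication during the three hours should scale the treated and control wells similarly.

The main thing I would consider is cannabinoid toxicity, because detached cells take their bacteria with them and serum-free medium leaves more compound unbound. However, mimicking a halving would require losing about half the monolayer, and turning a true halving into a 60% reduction would require losing an extra fifth. Three hours at 5 to 10 µM is a short, modest exposure for HaCaT cells, and substantial detachment is more a concern with higher doses or overnight treatment. I would expect little loss, which you can confirm by counting cells in an aliquot of the trypsinized suspension, particularly at 10 µM.

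Your plates will also count internalized bacteria and any recovered from exposed plastic. Internalization follows attachment, so it should fall along with binding. Plastic could dilute the effect in sparse wells, but even if it contributed a fifth of the control count and was unaffected by treatment, you would see 60% instead of 50%. A confluent monolayer should keep it below that.

You should therefore see roughly half as many colony-forming units per well as in the solvent control, a drop of about 0.3 log10, for both compounds at both concentrations. Untreated and solvent wells should be similar, and uninfected wells should yield no colonies.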